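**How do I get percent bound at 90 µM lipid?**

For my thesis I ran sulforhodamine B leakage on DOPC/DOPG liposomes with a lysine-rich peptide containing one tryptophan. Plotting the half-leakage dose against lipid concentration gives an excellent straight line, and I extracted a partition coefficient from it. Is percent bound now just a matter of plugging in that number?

**Best answer:** No. Even an excellent line gives an apparent coefficient, potentially severalfold above the tryptophan value. How generally that happens is uncertain, so check yours.

Take blank-subtracted tryptophan spectra using dye-free liposomes under your assay conditions. Fit two log-normal bands, one adjustable and blue-shifted, the other with the position and width of peptide in buffer. Dividing the latter's amplitude by that of the same peptide concentration without liposomes gives the free fraction. Percent bound is 100 × (1 − free fraction). Repeat at each relevant peptide and lipid concentration, since the coefficient can change non-monotonically with either.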